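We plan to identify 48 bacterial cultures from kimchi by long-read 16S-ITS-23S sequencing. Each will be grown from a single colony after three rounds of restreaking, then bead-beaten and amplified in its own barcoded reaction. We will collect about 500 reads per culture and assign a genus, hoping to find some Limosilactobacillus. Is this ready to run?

Looking for a genus in sequence output raises the question of selective loss. When a method recovers parts of a mixture unevenly, the survivors can pass for the whole. Short-read assemblies of GC-rich genomes, for example, can look sound while omitting whole gene clusters.

In community samples, 16S-ITS-23S profiling can miss a genus at 10% or more while detecting it elsewhere, so depth and other positives give no ceiling. The cause is unknown and reports conflict, so anyone profiling communities should check their recovery.

That deception needs other organisms to supply the reads, however, and each of your tubes holds one purified isolate. A culture that fails to amplify or classify will be visibly unidentified, with no neighbour to take its place.

Go ahead. Collect your 500 reads per culture, denoise them as usual, and assign each genus from the resulting sequences.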